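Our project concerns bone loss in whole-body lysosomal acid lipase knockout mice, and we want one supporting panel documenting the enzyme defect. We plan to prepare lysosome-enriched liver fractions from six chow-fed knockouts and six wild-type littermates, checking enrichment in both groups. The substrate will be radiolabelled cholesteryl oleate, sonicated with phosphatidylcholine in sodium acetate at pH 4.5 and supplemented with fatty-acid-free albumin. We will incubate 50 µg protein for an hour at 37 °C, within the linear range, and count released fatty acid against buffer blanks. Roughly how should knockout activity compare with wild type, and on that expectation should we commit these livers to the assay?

What I count is labelled oleate released from the substrate I add. At pH 4.5, lysosomal acid lipase accounts for nearly all of that hydrolysis, so wild type should give a strong signal and a true null very little. Neutral esterases work poorly at this pH, and buffer blanks cover spontaneous hydrolysis and free fatty acid in the stock.

Could I get low counts for another reason? Lipid-laden lysosomes may float and be lost during fractionation, but enrichment is being checked in both groups. The harder problem is what those lysosomes contain. Knockout liver stores large amounts of cholesteryl ester and triglyceride even on chow, and I am enriching the compartment that holds them. That unlabelled lipid could dilute the tracer and lower the counts even if active enzyme were present.

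As a rough estimate, tens of milligrams of ester per gram of liver, against about 150 mg of protein, would put tens of nanomoles into a 50 µg sample, possibly more after enrichment. The substrate amount isn't given, but it could easily be similar. Depending on how freely the pools mix, apparent activity could fall severalfold, and neither buffer blanks nor linearity with time would reveal it.

How much does that matter here? If I were measuring residual activity in a partial deficiency, it could be decisive. But these are genetic knockouts, where I expect almost no activity to begin with, and diluting the tracer leaves that answer almost unchanged. The stored lipid is itself a consequence of the missing enzyme, so it could hardly create a false defect in a chow-fed mouse with normal lipase.

I expect knockout activity near the blank, probably a few percent of wild type or less, and I would commit the livers. The risk to a supporting panel is small, provided I don't present the residual percentage as exact.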